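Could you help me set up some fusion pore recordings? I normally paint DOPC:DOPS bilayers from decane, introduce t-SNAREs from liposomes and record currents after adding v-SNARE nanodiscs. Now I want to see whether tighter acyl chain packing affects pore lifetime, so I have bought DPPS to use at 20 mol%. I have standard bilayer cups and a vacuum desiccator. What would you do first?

Change how you deliver the lipid, because decane will not dissolve enough DPPS, and retreating to DOPS loses the packing you care about. Make a 30 mM suspension of your mixture in pure water. Add 1 µL of t-SNARE liposomes to 5 µL, spot it over the hole and desiccate the cup on its side under vacuum for 60 minutes. Mount it, add buffer inside and press the top to unblock the hole. Fill the other chamber, then close the hole with a brush carrying only decane. Rinse that chamber before adding nanodiscs, and make your DOPS controls identically.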